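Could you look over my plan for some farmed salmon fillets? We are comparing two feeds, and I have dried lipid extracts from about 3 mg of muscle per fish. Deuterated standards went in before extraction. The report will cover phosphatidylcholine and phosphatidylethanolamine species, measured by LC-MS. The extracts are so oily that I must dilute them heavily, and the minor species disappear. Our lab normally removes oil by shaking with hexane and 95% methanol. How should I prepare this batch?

Most people would start with the usual hexane and 95% methanol partition, and for your samples that is a sound choice.

The time to hesitate is when ceramides are wanted. They are weakly polar and behave like cholesterol, so water in the methanol sends them into the hexane. With two volumes of hexane, expect their signal to fall by about a quarter at 2% water and by more than half at 5%, relative to dry methanol, with no evident protection for shorter chains. Ceramide work therefore calls for about 2% water, which already removes most of the fat.

Your report covers phosphatidylcholine and phosphatidylethanolamine. Both favor methanol from 0% to 5% water, and the water makes little difference to them or helps slightly. You have no reason to change your solvent.

1. Pool a little of each extract to make a quality control sample, and prepare a solvent blank.
2. Add 2 mL of hexane and 1 mL of methanol containing 5% water by volume to each dried extract.
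3. Vortex three times for 30 seconds each, and centrifuge for five minutes.
4. Lift off the upper hexane layer and set it aside.
5. Dry the lower layer under nitrogen at 30°C.
6. Reconstitute it in your injection solvent, diluting less than you did for the crude extract.
7. Quantify each species against the standard for its class, and compare the feeds.

Salmon is fatty, so take the pool through these steps in triplicate before committing the batch. Analyze both layers and calculate f = M/(M + H), where M and H are the amounts in methanol and hexane after correction for dilution and response. You want a high f for both phospholipid classes and their standards, and a low f for triglycerides. Once you see that, run the fish as planned.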